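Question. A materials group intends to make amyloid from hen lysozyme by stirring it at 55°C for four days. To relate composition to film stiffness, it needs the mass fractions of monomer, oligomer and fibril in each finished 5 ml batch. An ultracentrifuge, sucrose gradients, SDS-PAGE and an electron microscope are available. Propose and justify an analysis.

Model answer. Several states of one material must be distinguished, and any single property may have the same value for two of them. Their amounts are then pooled unnoticed. A drug crystal, for instance, can be mistaken for amorphous material because one Raman band matches.

A gradient alone could similarly pool dense oligomers with fibrils, attributing stiffness to an exaggerated fibril content. This is a possibility to test in lysozyme. It is known for γ-synuclein, whose dense oligomers can sediment into 50% sucrose with fibrils but remain soluble during pelleting in buffer.

Therefore, begin without sucrose, at 100,000g for 30 minutes, and quantify the pelleted share against unspun material. Confirm that this clears a fibril control, and use microscopy to check for a fibrillar pellet and a fibril-free supernatant, spinning longer if fibrils remain. Next, separate the supernatant on 10–50% sucrose at 113,000g for four hours. Quantify all fractions, dividing the soluble share into monomer, located with a fresh standard, and deeper-running oligomer.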